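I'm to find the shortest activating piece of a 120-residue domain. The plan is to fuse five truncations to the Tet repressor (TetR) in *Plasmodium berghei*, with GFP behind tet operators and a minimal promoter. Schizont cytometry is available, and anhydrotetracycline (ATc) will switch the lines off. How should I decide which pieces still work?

My first thought is to score whatever ATc removes. But that takes away the entire protein, when I'm asking about one end of it. Whenever something is compared with its absence, its special feature collects the credit for merely being there. Fly researchers meet this when an overexpressed protein shifts activity between day and night, yet unrelated proteins do likewise, possibly through the burden of making them.

Every truncation will still put TetR on the operators. Dead pieces could look alive, and I might trim away the real activating region without noticing.

In *P. berghei*, TetR can drive such a reporter with no domain attached, so my series needs a zero-length member. I'll integrate TetR alone and each truncation as single copies, with the same locus, promoters and reporter, and check that protein levels are comparable. From mean fluorescence without ATc, I'll calculate (fusion − wild type)/(TetR-only − wild type). My answer will be the shortest piece that significantly exceeds TetR-only across independent experiments.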